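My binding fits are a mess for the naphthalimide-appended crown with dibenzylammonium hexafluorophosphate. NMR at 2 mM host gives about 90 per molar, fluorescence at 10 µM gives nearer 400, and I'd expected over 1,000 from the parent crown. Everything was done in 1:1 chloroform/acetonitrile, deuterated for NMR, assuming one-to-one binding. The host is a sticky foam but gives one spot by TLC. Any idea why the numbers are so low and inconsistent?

I'd suspect ion pairing first. The crown mainly binds free dibenzylammonium, and more of the salt is paired with hexafluorophosphate at higher concentrations, lowering the apparent constant. Your host may also be weaker than the parent, particularly if the substituent withdraws electron density or folds over the cavity.

Next comes the foam, since TLC misses trapped solvent, water and alkali salts. Overestimating available host distorts the NMR fit but barely affects the fluorescence fit, where guest is in large excess. Assay it by quantitative NMR against trimethoxybenzene. If needed, wash a dichloromethane solution with deionised water and dry to constant mass.

Check the exchange regime too. Dibenzylammonium usually threads 24-crown-8 hosts slowly on the NMR timescale, so if you see separate free and bound peaks, calculate the constant from integrals instead of fitting shifts.

The quickest test is to measure equimolar mixtures of assayed host and guest at 0.5, 2 and 10 mM. A constant that rises on dilution supports ion pairing, provided the host's own shifts stay put, which argues against naphthalimide stacking. Run the parent crown alongside in the same dry solvent for a fair benchmark.

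Then repeat both titrations over matching guest concentrations, with host in the titrant and vessels tightly capped. If the drift persists, include ion pairing in the model or report apparent constants with their concentrations.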